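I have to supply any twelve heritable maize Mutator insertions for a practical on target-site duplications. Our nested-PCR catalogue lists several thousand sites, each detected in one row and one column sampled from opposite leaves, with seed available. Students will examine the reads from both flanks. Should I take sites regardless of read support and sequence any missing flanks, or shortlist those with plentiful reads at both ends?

The shortlist selects on yield after a mixture has been copied, and that always risks excluding genuine sequences that copy poorly. In these libraries, perhaps a quarter of sites show only one junction, and many real insertions are faint. A filter like this would spoil a complete inventory.

For those omissions to hurt, though, I would have to need a particular insertion, a total or a representative sample. I need any twelve, out of thousands. Rejecting a good site takes nothing away from the ones I keep, which already have support from both leaves. Chasing missing flanks would only add work.

I will filter for two well-covered junctions with their nine-base duplication, pick twelve, and export the reads for the class.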